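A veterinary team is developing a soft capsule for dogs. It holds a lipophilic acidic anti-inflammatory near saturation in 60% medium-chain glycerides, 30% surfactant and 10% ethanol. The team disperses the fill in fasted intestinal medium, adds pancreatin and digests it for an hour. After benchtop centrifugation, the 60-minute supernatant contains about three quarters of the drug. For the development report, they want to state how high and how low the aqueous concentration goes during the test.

**1. Is three quarters the minimum?**

It may be far above it. In the first minutes of digestion, drug can move into dense oil and precipitate, then partly return. A late sample shows the recovery and can conceal a deep trough.

**2. When should the team sample, and why?**

They should take the high sample just before adding pancreatin, when fine droplets remain in the supernatant and their drug counts as aqueous. They should take the low sample about 5 minutes after addition and inhibit lipase immediately. Evidence for this timing comes from one acid and its salts, so a pilot sampled during dispersion and at 5, 10, 15, 30 and 60 minutes should refine it.

**3. How can they check the pair?**

They should centrifuge both identically, avoid the oil above the pellet, and assay uncentrifuged portions too. Percent aqueous is 100 × aqueous concentration / total concentration, corrected for enzyme and titrant dilution. The first should approach 100% and the second lie well below. Otherwise, they should revisit the time course.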